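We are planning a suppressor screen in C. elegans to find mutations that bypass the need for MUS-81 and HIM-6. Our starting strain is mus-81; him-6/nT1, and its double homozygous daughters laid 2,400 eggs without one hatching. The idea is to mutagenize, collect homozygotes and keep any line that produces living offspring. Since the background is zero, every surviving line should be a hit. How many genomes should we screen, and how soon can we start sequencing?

Settle the baseline before sizing the screen, because your definition of a hit depends on it. This genotype looks completely lethal when it comes from nT1, but expect about 15–20% viability when it comes from hT2. The parental balancer can matter even after it has segregated away, for reasons still unknown. Your 2,400 eggs all share that parentage, so their number offers no protection. You could end up sequencing survivors that needed no suppressor.

1. Outcross both mutations at least four times. Construct mus-81/hT2; him-6 with GFP-marked hT2, and freeze it promptly, since homozygous him-6 destabilizes the genome.
2. Without mutagenizing, single non-green L4 daughters of green mothers and calculate the fraction of their eggs that hatch. Restrict this measurement to first-generation homozygotes, because viability wanders afterward.
3. Measure the single mutants alongside and multiply their viabilities. Values of 0.84 and 0.43 predict about 36%, so 15–20% would mean a real but partial synthetic defect.
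4. On separate plates, try growing the double homozygotes without a balancer for several generations, then genotype the survivors. If an unmutagenized line continues, survival alone cannot identify suppressors.
5. Repeat with a second allele to reduce the chance that a suppressor was already in your stock.

If the baseline is above zero, redefine a hit as a line whose hatching reproducibly exceeds that of unmutagenized controls from the same stock and generation. Then choose the screen size according to how many such counts you can manage, and sequence only after retesting.

If nothing hatches again, check homozygotes recovered by genotyping from unbalanced heterozygotes. Report each route with its balancer, favoring the result backed by propagation and the second allele. The direct evidence for this balancer difference is limited, and genetic background may play a part, so let your own baseline decide the design.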